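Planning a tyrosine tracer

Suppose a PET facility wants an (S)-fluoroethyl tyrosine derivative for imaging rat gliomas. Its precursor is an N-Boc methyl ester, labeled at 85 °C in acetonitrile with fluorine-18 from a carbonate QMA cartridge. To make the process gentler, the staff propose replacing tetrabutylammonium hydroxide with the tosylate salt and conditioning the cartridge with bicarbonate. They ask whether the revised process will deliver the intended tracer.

Expect a nearly racemic product with either salt. Tosylate releases basic anions from the resin, and bicarbonate conditioning leaves the eluate more alkaline than a simple 2 mL water rinse does. Use water, but put most effort into protecting the alpha proton. Replacing methyl with tert-butyl should retain most of the enantiomeric excess (ee), while also replacing Boc with trityl can retain virtually all of it. Evidence for this order is limited, so compare precursor and product using chiral HPLC peak areas, with ee = 100 × (S − R)/(S + R).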